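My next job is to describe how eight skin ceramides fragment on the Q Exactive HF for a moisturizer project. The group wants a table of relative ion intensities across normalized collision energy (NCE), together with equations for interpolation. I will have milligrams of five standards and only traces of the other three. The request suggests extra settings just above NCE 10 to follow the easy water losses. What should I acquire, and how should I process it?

The extra low settings are what I need to think about. Lipid mediators on this model often show a plateau, with relative intensities almost fixed below about NCE 18. I can't assume ceramides follow suit, but if they do, I'd use up the trace standards on repeats. I need to see each one's low end before deciding.

The five abundant standards are easy. I'll step from 10 to 60 by ones, about 16 scans per step, and any plateau will show in a run of about two minutes.

Each trace standard gets about 15 scans at each of 10, 14, 18, 20 and 24. If water loss or anything else shifts beyond scatter across 10, 14 and 18, the low settings stay. If all five look alike, I'll hunt further up for the edge. If things start moving around 18-24, my first try will be a single plateau point with tight spacing above. An edge at 18 would give 10, 18, 20, 22, 24, 27, 32 and 40, plus values toward 60 for any fragment still gaining.

For processing, I'll extract at 5 ppm and normalize every ion to its scan's summed intensity. My model is

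I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

a log-normal in energy E with scale s, shift δ, position μ and width σ. Four parameters call for more than four energies, and a plateau only counts once. I'll constrain σ and E+δ to stay positive, launch bounded least squares from a grid of guesses, and take the solution with the smallest Akaike information criterion.

Then I'll plot residuals by energy, looking for systematic misses at either extreme. If the bottom fits badly, I'll try a refit without the plateau and keep it if the residuals above the edge improve.

The group's table will carry measured numbers throughout any plateau, and I'll mark the corresponding equations for use only above its edge.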